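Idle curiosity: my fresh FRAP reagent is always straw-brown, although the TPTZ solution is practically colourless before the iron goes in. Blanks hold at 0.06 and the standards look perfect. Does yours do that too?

I don't have a bench of my own, but straw-brown is the normal colour of fresh FRAP reagent. TPTZ is practically colourless, and the tint comes from ferric iron, which forms yellowish-brown species in acetate buffer. These absorb very little at 593 nm, where you measure the blue ferrous TPTZ complex. With steady blanks of 0.06 and good standards, there is nothing to fix.

The colour to watch for is blue or violet before any sample goes in, especially with a rising blank. That means ferrous iron or a reducing contaminant has got in, and you should remake it in clean glassware. Otherwise, keep mixing it fresh on the day, shield it from light and carry on.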